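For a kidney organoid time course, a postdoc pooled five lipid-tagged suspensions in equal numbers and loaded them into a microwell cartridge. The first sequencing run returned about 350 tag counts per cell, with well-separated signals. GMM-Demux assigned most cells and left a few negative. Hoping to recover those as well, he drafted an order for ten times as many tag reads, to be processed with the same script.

Hold the order. Roughly 100 counts per cell usually suffice unless tags are noisy, and beyond an optimum GMM-Demux can increasingly reject single cells as doublets. Reanalyse the existing reads with CellBouncer's demux_tags or deMULTIplex2. Take the total doublet rate from the cartridge's loading table and multiply by 0.8, since tags miss same-sample pairs among five equal samples. Investigate calls well above or below that figure, along with any surplus of unassigned cells. The best depth for this cartridge is unknown, so compare both old and new callers on downsampled reads.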